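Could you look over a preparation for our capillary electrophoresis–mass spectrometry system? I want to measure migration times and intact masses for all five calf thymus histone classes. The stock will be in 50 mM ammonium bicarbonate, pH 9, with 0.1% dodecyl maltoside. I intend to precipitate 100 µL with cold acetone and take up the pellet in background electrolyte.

Change the precipitant to trichloroacetic acid (TCA). From your buffer, acetone leaves H1 undetectable and adds +98 Da satellites, though this rests on sparse, unquantified evidence. A capillary cannot undo losses that occur before injection.

Add 33 µL of 100% (w/v) TCA dropwise, chill on ice for 30 minutes, spin, rinse twice with ice-cold acetone and air-dry. TCA keeps H1 but favors it, so peak ratios won't represent your stock. Stay with TCA unless a sample split between both precipitants shows that acetone also gives H1 without satellites.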